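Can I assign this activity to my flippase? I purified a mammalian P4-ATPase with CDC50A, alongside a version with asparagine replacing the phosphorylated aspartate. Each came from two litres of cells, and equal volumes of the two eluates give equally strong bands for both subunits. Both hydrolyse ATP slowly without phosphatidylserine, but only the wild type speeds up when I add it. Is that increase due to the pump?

Best answer: This pattern arises when an active pump adds lipid-stimulated hydrolysis to a background that both preparations share. It can mislead when the aspartate substitution sharply lowers expression of both subunits, as D560N does in yeast Drs2p–Cdc50p. Contaminants travelling with the complex then become scarce too, and the dephosphorylation mutant makes a better control.

Your equal cultures gave equal amounts of both subunits, so that concern does not apply. Keep your control, subtract the rate without phosphatidylserine from the rate with it, and report the difference as the flippase's activity.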